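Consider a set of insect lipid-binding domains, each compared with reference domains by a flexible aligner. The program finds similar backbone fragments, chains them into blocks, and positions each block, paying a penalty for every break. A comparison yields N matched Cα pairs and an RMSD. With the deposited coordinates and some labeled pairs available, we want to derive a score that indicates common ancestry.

Start with what the aligner minimizes. For matched positions xᵢ and yᵢ, each block k receives its own rotation and translation:

E_bent = Σₖ min(Rₖ, tₖ) Σ(i in k) ‖xᵢ − Rₖyᵢ − tₖ‖².

Forcing all blocks to share one transformation cannot reduce this error, so E_rigid = E_bent + D, with D ≥ 0. Here D measures disagreement in block arrangement.

Blocks were selected for local resemblance, which unrelated proteins also possess. Thus E_bent tends to be small in both classes, whereas D tends to be larger for decoys. Bent RMSD omits D. Break penalties reduce the number of blocks, but leave D omitted for those that remain.

We should therefore retain the matches and minimize E_rigid on the deposited coordinates. Centering removes translation and gives aᵢ and bᵢ. Minimization then means maximizing tr(RH), where H = Σ bᵢaᵢᵀ has singular value decomposition USVᵀ. Hence R = V diag(1, 1, det(VUᵀ)) Uᵀ, and RMSD = √(Σ‖aᵢ − Rbᵢ‖²/N) over all matches.

To credit longer alignments, use s = RMSD − mN, training m and an upper cutoff on labeled pairs. Genuine hinge motions also enlarge D, so inspect such cases.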